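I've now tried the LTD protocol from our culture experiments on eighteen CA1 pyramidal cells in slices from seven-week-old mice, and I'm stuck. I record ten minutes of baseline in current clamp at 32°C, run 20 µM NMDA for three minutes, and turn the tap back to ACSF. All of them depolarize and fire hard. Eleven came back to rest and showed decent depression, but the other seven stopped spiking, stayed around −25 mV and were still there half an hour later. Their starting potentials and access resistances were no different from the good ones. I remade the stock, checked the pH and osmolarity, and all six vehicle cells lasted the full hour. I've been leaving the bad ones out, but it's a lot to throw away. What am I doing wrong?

Probably nothing in your technique, but plain washout may not stop the stimulus in slices this age. NMDA likely lingers in the tissue while depolarization relieves the magnesium block, so some cells enter depolarization block and never recover. Your healthy vehicle cells fit that.

After the three minutes, switch straight to a primed line of 100 µM APV for five minutes, then ACSF. Match the line delays, since APV arriving early can prevent LTD. Give vehicle cells the APV too. ACSF with 1.3 mM magnesium and 1 mM ascorbate may also help. How many cells this saves is uncertain, so count failures in a pilot and check that depression persists.

Check the real exposure too, because three minutes at the tap can be much longer in the chamber. Run dye through without a slice and time its clearance. If it lingers, shorten the tubing, lower the bath volume and run at 3 mL/min or more. If cells still fail with APV arriving on time, try 20 µM for two minutes, then 10 to 15 µM for three, interleaving a few cells at each. Keep recording depth consistent, since superficial cells see the drug soonest.

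If losses continue, voltage clamp near −70 mV during application. That limits depolarization and calcium entry, though it may also weaken the LTD. Cutting off CA3 reduces network firing. Should no dose give both survival and depression, use field recordings, where 20 µM for three minutes is standard, although LTD tends to be smaller in adults.

You're right not to count the seven as LTD, but report them, since the survivors may be a biased sample. Fix a recovery criterion now, such as resting potential within 5 mV and input resistance within 20% of baseline.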